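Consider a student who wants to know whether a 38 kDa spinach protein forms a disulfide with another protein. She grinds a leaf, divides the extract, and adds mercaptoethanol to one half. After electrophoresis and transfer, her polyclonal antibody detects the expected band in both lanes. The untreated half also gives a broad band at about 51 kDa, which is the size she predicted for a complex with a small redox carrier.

Her first suspect should be the Rubisco large subunit. It dominates leaf extracts at this position, and leaving out reductant can increase its nonspecific antibody signal. Disappearance on reduction therefore cannot prove a linkage. She should stain the membrane for total protein and provisionally call the band background if it matches Rubisco in position and shape. Because this behavior is documented for few antibodies, she should test her own on unreduced knockout extract or, lacking that, Rubisco-depleted extract. Persistence in a knockout shows that the band is off-target, while loss with Rubisco points to background.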